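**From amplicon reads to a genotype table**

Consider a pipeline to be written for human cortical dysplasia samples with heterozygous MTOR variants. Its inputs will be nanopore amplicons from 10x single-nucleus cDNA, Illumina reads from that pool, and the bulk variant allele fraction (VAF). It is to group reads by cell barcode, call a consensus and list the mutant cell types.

Barcode consensus alone can overcount mutants severalfold. The pipeline should therefore also output strict calls, restricted to UMIs present in the Illumina MTOR data.

Compare each output's mutant fraction with 2 × VAF × mean(1 − 0.5^n), the expectation under equal allele expression, where n is UMIs at the site per genotyped nucleus. If either greatly exceeds it, raise the read and UMI cutoffs. Strict calls offer a practical basis for listing carrier types. Because microglial involvement is disputed, flag surviving mutant microglia for DNA testing before any removal.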